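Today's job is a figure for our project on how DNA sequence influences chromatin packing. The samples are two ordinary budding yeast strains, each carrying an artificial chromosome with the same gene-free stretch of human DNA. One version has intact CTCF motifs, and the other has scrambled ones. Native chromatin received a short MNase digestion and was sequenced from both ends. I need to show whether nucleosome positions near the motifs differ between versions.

A figure rushed out with a special filter because the motifs say "CTCF" would discard good 147 bp fragments and could understate nucleosomes on the very sequences I care about.

That filter has its place when CTCF or REST is actually bound in gently digested, unfixed chromatin. Those sites can give central fragments near 122–137 bp, which overlap an ordinary nucleosome selection. I would then use 162–188 bp for the flanks, keep a separate central track, and seek H3 and factor ChIP before interpreting it. Labs have reached differing results there, so I would first check lengths around the motif myself.

My host, though, is budding yeast. It has neither CTCF nor REST, and the gene-free insert supplies neither. A motif cannot produce a CTCF footprint without the protein. The routine analysis is right, so this is what I'll do.

1. I'll align each library to the yeast genome plus its own version of the artificial chromosome, retaining uniquely mapped, proper pairs.

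2. I'll compare fragment lengths on the native yeast chromosomes to make sure the strains were digested to a similar extent.

3. I'll select 130–200 bp in both strains, keeping the canonical core fragments.

4. I'll orient the sites by motif direction, use the matching coordinates in the scrambled version, and tally midpoints in 10 bp bins for 1 kb on either side.

5. I'll take a three-bin running average and divide by the mean over that span. The legend will say that the curves show relative positioning.

6. I'll overlay the strains and inspect individual sites, in case a few dominate the average. I'll also consider whether scrambling changed MNase's preferred cutting sites.

If a nucleosome-sized peak sits over a motif, I'll read it as a positioned nucleosome, just as I would elsewhere on the insert.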